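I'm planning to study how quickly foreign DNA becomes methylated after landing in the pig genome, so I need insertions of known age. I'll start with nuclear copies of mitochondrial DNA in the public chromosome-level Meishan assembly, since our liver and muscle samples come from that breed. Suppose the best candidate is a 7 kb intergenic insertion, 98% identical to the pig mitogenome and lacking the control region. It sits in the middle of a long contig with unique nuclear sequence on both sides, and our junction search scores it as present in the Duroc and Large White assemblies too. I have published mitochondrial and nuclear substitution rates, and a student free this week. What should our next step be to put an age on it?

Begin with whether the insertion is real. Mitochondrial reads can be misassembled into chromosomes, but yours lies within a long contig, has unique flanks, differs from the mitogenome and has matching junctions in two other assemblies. So the insertion exists, but is it spelled correctly? Dating uses its internal bases, and those are where plentiful mitochondrial reads could be mistaken for nuclear ones. Partial replacement during assembly would leave the junctions intact and some differences remaining, so it would pass every test you have applied. It would also bias the age in one direction, towards youth.

Suppose the real copy differed by ten percent. Dividing two percent by your rates would then give roughly a fifth of the proper age. That is only an illustration, since nothing stated tells me whether this locus is affected. Occasional discrepancies of that order have been found experimentally in assemblies, although the evidence is thin and their cause is inferred.

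A shared insertion offers a cheap test, because slow nuclear change should leave its copies in different breeds nearly identical.

Ask the student to pull out the sequence between the same flanks in Meishan, Duroc and Large White, and measure each against the same mitogenome. If Meishan is the high outlier, settle its sequence with raw long reads that extend into the flanks. Only then calculate an age range. I am confident about that order of work, though the 98% may well survive it.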